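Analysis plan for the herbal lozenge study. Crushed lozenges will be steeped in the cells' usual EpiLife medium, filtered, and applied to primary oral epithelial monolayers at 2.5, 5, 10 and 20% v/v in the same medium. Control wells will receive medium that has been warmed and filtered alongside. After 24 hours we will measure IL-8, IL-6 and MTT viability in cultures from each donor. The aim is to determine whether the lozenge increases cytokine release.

Each dose will be compared directly with the medium control. A separate vehicle titration would be needed if the extract carried artificial saliva into the wells, because even salt-only recipes can raise monolayer IL-8 many times over with viability intact. Here the lozenges are steeped in the culture medium itself. Treated and control wells differ only in what the lozenge releases, so the medium control is already the matched blank.

For each donor and cytokine, we will average replicate wells and divide the treated concentration by the control concentration from the same plate. Samples above the standard curve will be diluted and reassayed. Log concentrations will be modelled against dose with donor as a blocking factor, and we will report fold changes, confidence intervals and absolute values.

Viability will appear beside each result, since cell loss can distort secretion. A known inflammatory stimulus will confirm that the cultures respond. A reproducible, dose-related increase at viable doses will be attributed to the lozenge extract.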